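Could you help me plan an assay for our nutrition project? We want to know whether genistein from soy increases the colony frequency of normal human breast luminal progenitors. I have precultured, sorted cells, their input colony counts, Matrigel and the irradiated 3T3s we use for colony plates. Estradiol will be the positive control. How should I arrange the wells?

The natural first move is to add those 3T3s to the gels for support. However, they boost progenitor frequency so much that even estradiol's roughly twofold effect can almost vanish. A weaker estrogen could look inactive.

Use 50,000 progenitors alone per 50 µL of growth factor-reduced Matrigel, where they should persist, and exclude phenol red throughout. Establish them for seven days with 100 µg/mL bovine pituitary extract. Follow with seven extract-free days of vehicle, 10 nM estradiol or your genistein doses, each with and without 500 nM fulvestrant. Then dissociate, plate on feeders and compare colonies per epithelial cell.

In spare hormone-starved gels, profile PGR, GREB1, H19 and ESR1 after 24 hours of exposure, and possibly on day seven. Expect estradiol to induce PGR, but do not abandon a culture just because PGR and TFF1 stay level.

The estradiol evidence is modest, labs' experiences differ, and genistein is an extrapolation. Before running the dose series, confirm that vehicle holds near input and that estradiol gives a gain fulvestrant blocks.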